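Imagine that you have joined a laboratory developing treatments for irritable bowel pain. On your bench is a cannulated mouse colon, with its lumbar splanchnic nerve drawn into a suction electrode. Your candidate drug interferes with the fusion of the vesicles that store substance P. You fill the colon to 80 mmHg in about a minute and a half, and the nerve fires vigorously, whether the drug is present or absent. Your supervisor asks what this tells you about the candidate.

The detail that should catch your ear is the minute and a half. Stretch makes these endings fire directly, and in so short a ramp, substance P makes no detectable contribution. Even blocking its NK1 receptor leaves the response much the same. You have therefore learned very little about your candidate. Distend for far longer and to a higher pressure, and roughly a third of the response comes to depend on that pathway.

Here is how you do it. Quieten the muscle with atropine and nifedipine, both at 10 µM. Slow the pump to 1 mL/h, and use pilot colons to check that reaching 120 mmHg takes around 10 minutes. Adjust the rate if you must, and then leave it alone.

Begin each experiment with two ramps to just 40 mmHg, and make sure they match. These give you a yardstick while provoking little release. Now pretreat with the candidate or vehicle, in different colons, and keep it flowing during one slow climb from zero to 120 mmHg.

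For each pressure, subtract resting firing, divide by the peak increase in the second reference ramp, and multiply by 100. Expect vehicle curves to peak at around two and a half times the reference. Compare the curves and the areas beneath them, and check that the drug has not altered compliance.

You also need a third group, given 10 µM aprepitant. If this NK1 antagonist fails to lower firing, you have no proof that substance P took part, and you cannot dismiss the candidate. If the candidate inhibits long ramps while sparing your short ones, that fits a peptide mechanism. Showing reduced release itself takes a bath assay for substance P, with thiorphan and captopril at 10 µM each.

Keep that antagonist control, because the evidence here is modest. We cannot yet separate the importance of duration from that of rate or pressure, and 120 mmHg is beyond what a colon normally experiences.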